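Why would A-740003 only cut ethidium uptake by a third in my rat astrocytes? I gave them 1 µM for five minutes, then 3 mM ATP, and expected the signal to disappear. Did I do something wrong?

Probably nothing serious, but five minutes is a short pretreatment. A-740003 is potent at rat P2X7, so 1 µM should remove most receptor-dependent uptake once equilibrated. I'd consider these causes, in order:

- The block was incomplete. Preincubate for 15 to 30 minutes at 37 °C and include antagonist in the ATP solution so you don't dilute or wash it away.
- Some uptake bypasses P2X7. Astrocytes also admit ethidium through connexin 43 hemichannels, especially when divalent cations are low, and 3 mM ATP chelates them further. Subtract basal uptake and try 100 to 300 µM BzATP, which chelates much less.
- The ATP injured the cells. Unneutralized stocks are acidic, so adjust yours to pH 7.4, add it gently, and exclude nuclei already stained at baseline.

To separate these in one plate, compare buffer, neutralized ATP and BzATP, each after 30 minutes with matched DMSO, 1 µM or 10 µM fresh A-740003. Measure slopes over the first five to ten minutes, since a saturated endpoint can hide substantial inhibition.

If uptake falls to baseline, you have your working conditions. If it persists at 10 µM, try a second antagonist, such as 1 µM JNJ-47965567. Uptake surviving both is probably independent of P2X7, so test the hemichannel blocker Gap19 and report the antagonist-sensitive portion as your P2X7 response.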